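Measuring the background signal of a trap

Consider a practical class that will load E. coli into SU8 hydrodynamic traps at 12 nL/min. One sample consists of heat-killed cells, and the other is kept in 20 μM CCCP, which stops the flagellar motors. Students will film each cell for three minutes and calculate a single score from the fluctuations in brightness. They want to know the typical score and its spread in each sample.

Fluctuations in a trap's brightness reflect how much its occupant moves, and a swimming occupant can switch between levels about threefold apart. For swimmers, one score per recording can therefore confuse a temporary lull with a persistently slow cell, and traces in 5-second windows are needed before a slow subpopulation is named.

Here, every cell is either dead or has its motors stopped. None has vigorous swimming to switch into, and such cells give a single peak. One score per cell describes them adequately, and dividing the recording into windows would add work without changing the answer.

Extract the mean intensity of the trap in each frame, omitting the moments when the cell enters or leaves. Divide the standard deviation over the whole occupied stretch by the standard deviation of an empty trap recorded under the same flow and imaging conditions. Expect values around 2, bearing in mind that they measure confined motion and are not speeds. Summarise each sample by the centre and spread of these whole-recording scores, and use them as the background for that flow rate.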